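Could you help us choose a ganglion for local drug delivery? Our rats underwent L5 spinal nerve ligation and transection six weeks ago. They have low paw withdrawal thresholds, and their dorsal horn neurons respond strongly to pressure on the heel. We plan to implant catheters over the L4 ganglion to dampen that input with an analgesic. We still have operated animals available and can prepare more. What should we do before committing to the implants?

First establish which ganglion carries the heel signal. L5 axons can leave the nerve just proximal to a tight ligature, bypass it and enter the sciatic nerve again. Conduction can return by two weeks and paw innervation by three to four, so an L4 catheter might miss part of the input.

1. Measure from the lesion to the heel and divide by 4 mm/day, an upper growth rate. For 88 mm, the earliest arrival is about 22 days. Your rats are well past that.

2. In terminal experiments, view the ventral surface of the ligature through a dissecting microscope. Look for a bridge of nerve even if the knot is perfect. It is easily missed while translucent and turns white with time.

3. Make the deciding comparison. Record heel responses, free the stump, sever it and all regrowth at the original lesion, and record again straight away. Persisting responses show spared input and support L4 as a candidate. Interpret a decrease cautiously, because the cut can also eliminate most spontaneous L5 discharge and thereby change spinal excitability.

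4. Finish by verifying that sciatic stimulation no longer activates L5. Use centrally cut dorsal root filaments 30–50 µm thick and cover most of the root. Because this destroys the pathway, use separate rats to test uninterrupted regrowth with sciatic stimulation and heel probing. Avoid typing these fibers by conduction velocity, since their myelin is still changing.

5. In fresh animals, put DiI into the paw just after transection. Labeled L5 ganglion neurons at six weeks would support reinnervation after your particular surgery.

6. Assess the drug at one consistent site in L4 territory. Dermatomes overlap and thresholds cannot identify the route, so report both possible sources unless you have excluded one.

If L5 responds to the heel, pilot delivery to each ganglion before choosing. Reconnection alone does not establish that L5 drives withdrawal.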